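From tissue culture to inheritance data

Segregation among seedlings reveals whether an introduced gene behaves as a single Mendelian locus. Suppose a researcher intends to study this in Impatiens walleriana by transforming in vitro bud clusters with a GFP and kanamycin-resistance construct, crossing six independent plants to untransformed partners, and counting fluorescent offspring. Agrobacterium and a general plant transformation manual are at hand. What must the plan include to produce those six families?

Every family requires a transgenic parent, and obtaining one depends heavily on how long the clusters remain with the bacteria. General protocols customarily allow two or three days. In this material, two days produces no GFP expression and three seems to produce only occasional fluorescent shoots. Allowing six or seven raises expression to nearly a third of explants.

The plan should therefore specify six days of co-culture. Drain the inoculated clusters and maintain them in darkness at 24°C on barely damp filter paper, without agar, looking regularly for dryness or bacterial overgrowth. Only then supply shoot induction medium with 250 mg/L carbenicillin and 50 mg/L kanamycin. Continue selection while fluorescent shoots elongate and root.

Because fluorescence does not establish integration, verify prospective parents by Southern blot. Around a tenth of starting explants give confirmed independent plants, so six parents call for about sixty clusters, plus a margin. Cross each verified plant to an untransformed partner, and test its progeny against the 1:1 ratio expected for a single expressed, hemizygous locus.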